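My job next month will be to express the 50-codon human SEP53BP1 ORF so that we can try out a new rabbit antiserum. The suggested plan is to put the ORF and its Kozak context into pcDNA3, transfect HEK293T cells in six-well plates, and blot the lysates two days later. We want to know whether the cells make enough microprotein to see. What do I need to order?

Abundant mRNA doesn't guarantee protein from this ORF. Cloned alone in pcDNA3, it is transcribed well in HEK293T cells and gives no detectable product, so I could end up blaming a perfectly good antiserum.

I need the roughly 400 nucleotides of leader from the V3 transcript. My instinct would be to discard them because they contain two upstream AUGs, yet the leader brings up a band even with those present. Changing both to GCG gives more still, so that's my insert.

Could I save on synthesis? No, because yield falls stepwise as the 5′ end is trimmed, and unrelated sequence of matching length and GC content adds nothing. The native stretch might aid start-codon recognition or supply more translatable mRNA. That's unsettled, and my order doesn't depend on it.

I'll keep the 3′ ends identical, run the bare clone and empty vector alongside, and save cells for RNA. A mutant lacking the microprotein's start codon will tell me whether the band is ours. I'm ordering the full V3 leader, with both GCG changes, joined to the ORF.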